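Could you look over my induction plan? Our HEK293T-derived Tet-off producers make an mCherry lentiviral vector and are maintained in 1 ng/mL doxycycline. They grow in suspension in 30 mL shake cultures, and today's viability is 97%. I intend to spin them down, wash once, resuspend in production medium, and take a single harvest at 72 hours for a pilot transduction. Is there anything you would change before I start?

Exchange the medium thoroughly by pelleting and washing, just as you planned, because removing doxycycline is what starts production.

Washing becomes a concern when 293T producers grow as an attached layer that must survive about a week of daily harvests. There it tends to lower the total yield and make it less consistent, probably by loosening the cells, so draining and refilling is the default. Your cells grow in suspension and will be harvested once. You have no layer to protect.

1. Pellet the cells at your usual gentle setting, such as 200 × g for five minutes.
2. Remove the supernatant, resuspend in warm doxycycline-free medium, and spin again.
3. Resuspend at your normal production density in fresh medium without the drug.
4. Check the count and viability, since some cells can be lost during spins, and return the flasks to the shaker.
5. At 72 hours, clarify the supernatant and measure infectious titer.

Use that titer to calculate the volume for your pilot transduction.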